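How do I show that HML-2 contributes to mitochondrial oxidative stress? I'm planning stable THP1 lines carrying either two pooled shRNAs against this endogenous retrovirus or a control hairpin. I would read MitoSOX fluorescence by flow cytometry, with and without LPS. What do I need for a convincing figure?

Most people search the hairpins for unintended matches, show that HML-2 drops, and credit it with the phenotype, which risks naming the wrong family. In THP1 cells, one HML-2 env pool, and possibly others, also lowers HERV9NC, HERVK3 and HERV4, although both its hairpins pass a search allowing one mismatch. MitoSOX cannot tell you which loss matters.

Take your validation cDNA and run qPCR for about five other expressed families, making sure some are distant from HML-2. Compare knockdown with control across three biological replicates, with and without LPS. Use primers that cannot pick up HML-2, and include reactions without reverse transcriptase.

If the confidence intervals rule out a meaningful decrease, you can call the knockdown specific among the families tested. If something drops, try the hairpins singly, and replace one that lowers other families if an equally effective one spares them.

Put this panel beside your MitoSOX plot, and for as long as other families are down, label the figure as a knockdown of several families.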